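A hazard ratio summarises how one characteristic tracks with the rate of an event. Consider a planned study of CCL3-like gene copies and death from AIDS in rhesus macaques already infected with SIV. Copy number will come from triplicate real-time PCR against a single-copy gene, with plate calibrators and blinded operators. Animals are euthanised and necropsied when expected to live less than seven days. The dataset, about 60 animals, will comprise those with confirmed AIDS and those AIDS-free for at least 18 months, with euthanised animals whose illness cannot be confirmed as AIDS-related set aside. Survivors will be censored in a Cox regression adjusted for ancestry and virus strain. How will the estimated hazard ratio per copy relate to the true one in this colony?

The first consideration is who leaves the dataset. Animals with unconfirmed illness would ideally contribute time at risk until euthanasia, and some may really have had AIDS. Removing them matters chiefly if removal depends jointly on copy number and outcome. As a rough illustration, five exclusions against 35 confirmed deaths would be an eighth of all deaths. Even if all five had AIDS and averaged two copies more than comparable cases, the case mean would move by only 0.25 copy. With a within-ancestry standard deviation near three copies, the log hazard ratio would shift by about 0.25/9, or 0.03, against a sampling error near 0.06. Necropsy and blinded genotyping give little reason to expect even that imbalance. Omitting healthy animals followed for under 18 months inflates absolute hazards, but should affect the ratio much less if short follow-up reflects enrolment date.

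The assay also loses resolution as copies rise. Two versus three copies differ by 0.58 cycle, whereas ten versus eleven differ by only 0.14. A rough error of 0.1 to 0.2 cycle in the averaged difference means 0.7 to 1.5 copies at ten. That prevents exact integer calls, but an error variance of 0.5 to 2 against a true variance near 9 preserves about 80 to 95% of the slope. A true ratio of 0.90 would appear as roughly 0.905 to 0.92.

Euthanasia advances death by less than a week, against survival of many months to years, so it will rarely reorder events enough to matter.

The estimate should therefore approximate the colony's true adjusted hazard ratio, probably lying slightly nearer 1, with sampling uncertainty larger than these biases. The per-copy scale assumes that the calibrator's copy number is correct. Refitting with the excluded animals first censored and then counted as AIDS deaths would show their influence, which is likely to be small.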